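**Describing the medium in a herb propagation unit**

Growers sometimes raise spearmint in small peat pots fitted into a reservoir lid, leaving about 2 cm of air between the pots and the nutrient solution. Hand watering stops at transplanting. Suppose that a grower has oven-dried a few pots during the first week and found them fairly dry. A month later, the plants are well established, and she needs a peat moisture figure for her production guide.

The early figure may no longer apply. Once three or more roots cling together across the gap, they can wick enough solution to keep peat above 70% water by volume. Neighbouring pots without bundles may remain dry.

Inspect the roots undisturbed, and group pots by whether roots miss the liquid, enter separately, or form a continuous wet bundle. Oven-dry samples from each group. Percent water equals 100 × grams lost / pot volume in cubic centimetres. Report each group's frequency and measured moisture, since evidence for the 70% figure comes from just one other crop.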